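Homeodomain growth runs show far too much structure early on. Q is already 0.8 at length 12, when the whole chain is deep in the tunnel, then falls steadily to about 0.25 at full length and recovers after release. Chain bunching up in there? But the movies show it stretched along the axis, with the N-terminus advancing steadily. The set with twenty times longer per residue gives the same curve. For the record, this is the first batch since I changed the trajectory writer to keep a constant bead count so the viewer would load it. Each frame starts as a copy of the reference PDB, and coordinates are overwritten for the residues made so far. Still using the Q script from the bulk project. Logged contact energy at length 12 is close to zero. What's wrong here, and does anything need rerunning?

Your Q script is almost certainly counting residues that haven't been made yet. The new writer leaves them at their reference PDB coordinates, so every contact among them scores as native. As synthesis overwrites those positions with an extended chain, Q falls, then recovers with real folding after release. The stretched chain, near-zero contact energy and indifference to growth rate all argue against bunching.

To confirm it, take a frame at length 12 and count only contacts with both residues among the first twelve. Q should drop to about zero.

Apply that mask at every length, taking the current length from the synthesis log. Divide by the full native contact count for progress towards the complete fold, or by the contacts available at that length for how folded the existing chain is. The latter is noisy for short chains and undefined when no contacts are available. The corrected contact count should track the logged contact energy.

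The simulations don't need rerunning, provided these padded frames were never used for restarts. Just redo the analysis for this batch, including radius of gyration, RMSD, contact maps and anything else that read all the beads. Values at full length and after release should be unchanged, which makes a handy check. Store the chain length with each frame from now on, so both scripts and viewer can exclude the placeholders.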